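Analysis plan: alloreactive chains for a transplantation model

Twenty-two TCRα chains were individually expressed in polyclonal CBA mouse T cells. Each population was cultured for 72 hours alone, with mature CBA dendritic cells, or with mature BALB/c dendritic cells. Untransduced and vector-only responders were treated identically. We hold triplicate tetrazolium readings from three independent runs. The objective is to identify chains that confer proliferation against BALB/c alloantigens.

Proliferation screens can overlook useful chains when tumor cells, which may stimulate division poorly, are used to select killers. Here the stimulators are professional antigen-presenting cells and proliferation is itself the endpoint, so the standard analysis applies.

We will average the triplicates and fit an ANOVA with run as a block, followed by Tukey's comparisons. A chain will be called positive if its BALB/c response significantly exceeds its own two backgrounds and the BALB/c responses of both control populations. We will report those differences with confidence intervals.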